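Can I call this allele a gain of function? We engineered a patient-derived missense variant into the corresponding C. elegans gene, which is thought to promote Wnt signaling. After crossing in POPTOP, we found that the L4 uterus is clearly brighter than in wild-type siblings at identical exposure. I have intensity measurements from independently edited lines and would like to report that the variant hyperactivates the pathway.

**Best answer:** You can't yet, because a loss of function could look the same. In that tissue, POPTOP can brighten when POP-1 builds up in nuclei. Disabling LIT-1, which promotes signaling by driving POP-1 export, can give two to three times the normal fluorescence.

Not every lab sees the same behavior, so test yours. Shift a temperature-sensitive lit-1 mutant for the last day before imaging and compare it with equally shifted controls.

Then get the two measurements that matter most. First, cross in GFP::POP-1 and quantify it in uterine nuclei. Second, count seam cells in your variant, where wild type has 16 per side. These only speak indirectly for the uterus, so read them together with localization. It also helps to measure the posterior/anterior nuclear GFP::POP-1 ratio in seam sisters, which moves from about 0.75 toward 1 as asymmetry fails.

Extra nuclear POP-1 and missing seam cells would suggest that your variant actually weakens signaling. If the tests are inconclusive, write only that it increases POPTOP fluorescence.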